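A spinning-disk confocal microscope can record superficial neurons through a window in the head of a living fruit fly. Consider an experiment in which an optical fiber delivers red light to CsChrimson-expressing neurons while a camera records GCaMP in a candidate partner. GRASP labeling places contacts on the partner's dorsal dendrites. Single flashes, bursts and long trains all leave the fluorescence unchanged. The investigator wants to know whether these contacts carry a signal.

Flat recordings arise when a contact transmits too little to detect, but also when inhibition in the intact brain suppresses a working pathway. Changing the light pattern can leave that suppression in place, whichever microscope is used. The connection must therefore be retested with inhibition blocked.

First record the contacted dendrites in carbogenated saline, delivering four 5 s trains of 10 ms pulses at 40 Hz, 20 s apart. Treat axons separately, since their signals may remain ambiguous when dendrites respond. Where possible, verify stimulation in a known target.

The essential step is a 15-minute bath in 150 µM picrotoxin plus 50 µM CGP54626. The former blocks GABA-A receptors and glutamate-gated chloride channels, and the latter blocks GABA-B receptors. Repeat the stimulation with both present. Also test 300 µM picrotoxin with the same CGP54626, which may enlarge the signal. Reserve tetrodotoxin and excitatory antagonists until a response exists.

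Disinhibited neurons become spontaneously active, so only stimulus-locked events count. Treat control flies identically, using animals without retinal or the CsChrimson driver and, if available, animals without the contact.

Calculate ΔF/F = (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the final prestimulus second. Average within each fly, and compare groups of roughly 10-20 flies by Mann-Whitney tests with Holm correction, keeping sexes and mating states apart.

Report both conditions. A drug-dependent response absent from controls supports a suppressed functional pathway, without proving a direct synapse, locating the inhibition or showing gating by internal state. Continued silence is inconclusive. The doses derive from one connection and the drugs were not tested individually, so check them in your preparation. Omit the treatment if responses are already clear or the connection itself uses the blocked receptors.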